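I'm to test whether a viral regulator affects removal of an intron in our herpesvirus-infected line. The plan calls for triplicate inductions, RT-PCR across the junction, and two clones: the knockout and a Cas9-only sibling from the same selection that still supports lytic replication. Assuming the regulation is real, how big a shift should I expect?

My only reference has itself been heavily processed. If that has nudged it towards the knockout, I'll see just the leftover difference. It reminds me of antiviral coatings that seem inactive because the bare steel used for comparison also depletes virus.

My steel could be the sibling. Selected controls can carry far less regulator than parental cells, yet show a band and support replication. That's known from only one line, but if it applies, I could get a small shift or none and wrongly dismiss this intron.

So I can't predict the size, or trust a null, without the protein level. I'll induce parental cells and several controls together, blot against a parental dilution series, keep a control near the parental level, and include parental RNA in the RT-PCR.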